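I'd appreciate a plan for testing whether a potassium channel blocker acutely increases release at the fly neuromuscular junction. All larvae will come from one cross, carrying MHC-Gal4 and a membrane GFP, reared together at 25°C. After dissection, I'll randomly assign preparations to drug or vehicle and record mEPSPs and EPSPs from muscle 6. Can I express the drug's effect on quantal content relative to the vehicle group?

Your drug and vehicle preparations share one genotype and one rearing history, so yes, vehicle is the right baseline.

A muscle driver causes trouble when larvae carrying it are compared with larvae that lack it. MHC-Gal4 larvae reared at 25°C have smaller minis and about a third higher quantal content than wild type, and that gap can be mistaken for an experimental effect. Here, any such offset is present in both groups, whatever its cause, and cannot create a difference between them.

Keep calcium and solvent concentration identical, and interleave the treatments across recording days. For each junction, divide mean EPSP by mean mEPSP, applying the usual correction for nonlinear summation to both groups if responses are large. Compare drug with vehicle on quantal content and on both amplitudes. A larger EPSP with unchanged minis supports increased release, whereas a proportional change in both points to quantal size.

You need no wild-type or separate driver-only group for this question. Run the two groups as planned and report the effect for this genotype.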